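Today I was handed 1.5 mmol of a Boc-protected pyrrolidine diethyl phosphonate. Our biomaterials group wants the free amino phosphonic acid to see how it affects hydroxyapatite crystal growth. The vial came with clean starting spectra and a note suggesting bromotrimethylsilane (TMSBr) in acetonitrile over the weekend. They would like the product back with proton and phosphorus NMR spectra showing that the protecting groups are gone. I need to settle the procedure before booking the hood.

Those spectra will change because TMSBr replaces the ester ethyl groups with silyl groups, which later hydrolyze, and also removes Boc. The ethyl groups leave as two equivalents of ethyl bromide, which would sit beside my exposed amine all weekend. I could therefore lose every O-ethyl signal, see one phosphorus peak and still hand over partly N-ethylated material.

Can I rely on room temperature and no base? No, because this anhydrous reaction may not make enough acid to keep the nitrogen protonated. Pumping off the bromide afterwards would be too late. I need to catch it as it forms, so I will include 3-mercaptopropyl silica and triethylamine together. The base presumably helps the thiol react, but on its own it could encourage N-ethylation.

The precedent covers only piperidines and does not prove that both additives are essential. I will start with 0.15 mmol.

First, I calculate the dry silica as mmol times thiol equivalents divided by loading. Four equivalents at 1.2 mmol/g come to 0.50 g. I will combine that with substrate and 0.60 mmol of triethylamine under nitrogen, adding dry acetonitrile until the slurry moves easily.

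Next, I will drip in 1.2 mmol of TMSBr at 0 °C and stir at room temperature, checking quenched aliquots by LC-MS until Boc and both esters are gone. Silica consumes some reagent, so a stall means adding more.

Then I will filter, rinse with acetonitrile, evaporate and give the residue an hour in aqueous methanol. The silica gets an aqueous methanol wash too, in case product sticks. Ion exchange will remove triethylammonium salts, and I can form the hydrochloride if solubility demands it.

Only after desalting will I trust the ethyl signals. For anything 28 mass units high, methylene protons near 3.9 ppm mean monoester, while those near 3.2 ppm point to N-ethylation. If I find the latter, I will increase the thiol and shorten the reaction.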